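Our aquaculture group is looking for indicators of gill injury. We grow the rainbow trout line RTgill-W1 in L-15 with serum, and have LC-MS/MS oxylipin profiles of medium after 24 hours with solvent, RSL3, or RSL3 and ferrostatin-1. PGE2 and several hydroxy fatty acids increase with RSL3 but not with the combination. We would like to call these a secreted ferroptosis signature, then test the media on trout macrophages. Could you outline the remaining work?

Your priority is to learn what ferrostatin-1 does to uninjured gill cells. It can reduce resting prostaglandin output in mouse fibroblasts, and such a reduction could cancel an RSL3 effect that is still fully present. Its size in trout cells has to be measured.

1. Set up five arms together: solvent (V), RSL3 (I), ferrostatin alone (F), both drugs (IF), and medium with no cells (M). Use one serum lot and incubation time, repeat independently, and record cell numbers and death.

2. Calculate F/V for each lipid, making sure F is above the quantification limit. Where suppression is negligible, you can interpret the rescue conventionally.

3. Fit log concentration against RSL3, ferrostatin and their interaction in a two-way ANOVA. The interaction compares I/V with IF/F. An IF/F near one and clearly below I/V shows blockade beyond the resting effect. Comparable ratios leave dependence undecided. Present concentrations and confidence intervals.

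4. Admit a lipid to your secreted signature only if I exceeds both V and M. Living cells consume oxylipins supplied by the medium, so many candidates may rise just because that consumption ends.

5. Repeat with another inducer and a genetic rescue, such as FSP1 overexpression, giving the modified cells their own uninduced control. Measure the lipids directly, because cyclooxygenase transcripts do not demonstrate secretion. Ferrostatin and FSP1 each stop peroxidation and death together, so neither proves that death is necessary.

6. Before calling the signature specific, compare other forms of death using triggers that do not involve TNF, which can itself raise PGE2.

7. Include F medium in the macrophage experiment, since that condition alone can enhance stimulated IL-6 secretion.

For now, you can say that these lipids rose with RSL3 and remained at solvent levels under co-treatment. Add that reduced basal production and lost consumption have not been ruled out.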